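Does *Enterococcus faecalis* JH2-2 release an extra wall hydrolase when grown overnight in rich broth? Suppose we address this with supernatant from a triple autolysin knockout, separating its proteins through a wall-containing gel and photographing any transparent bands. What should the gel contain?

Transparency depends jointly on enzyme, substrate and time. Hence an enzyme can be present but unseen, as AtlE is on parental walls. It becomes visible on autoclaved, poorly cross-linked cells given 72 hours to renature.

Since either the looser wall or the procedure could be responsible, parental cells deserve identical treatment. Since acid stripping improves some digestion in suspension but ends AtlE's, it cannot be applied throughout. We therefore cast autoclaved weakened and parental JH2-2 cells, each stripped and unstripped, and wait three days.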